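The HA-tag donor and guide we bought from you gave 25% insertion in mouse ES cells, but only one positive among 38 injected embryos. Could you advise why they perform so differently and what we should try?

The likeliest reason is that embryos repair the cut differently. ES cells spend much of their cycle in S phase and are good at templated repair, whereas zygotes often close the break by end joining first. Your 25% shows that the design works, although any selection or sorting will have raised that figure. One in 38 is low for a small tag, and you should be able to improve it.

The quickest check is to sequence across the target in your remaining embryo lysates. Count only samples that amplify, and use amplicon sequencing or trace deconvolution, since mosaic insertions are easily missed.

If most embryos carry indels, cutting is fine and donor use is the limit. Assuming yours is a single-stranded oligo, use a fresh aliquot at 10 to 20 ng/µl and inject into the pronucleus, looking for visible swelling. Cytoplasmic injection at that concentration may leave too little in the nucleus. If you find tags with nearby indels, check that insertion destroys the guide target, as recutting would call for a silent PAM change.

If most are wild type, the problem is Cas9 activity or delivery. Use 30 to 50 ng/µl Cas9 protein with a slight molar excess of guide, complexed for ten minutes at room temperature in RNase-free 10 mM Tris, 0.1 mM EDTA, pH 7.5. Confirm that it cuts a PCR product of the target. Also sequence the site in your embryo strain, because many ES lines are 129-derived and a variant under the guide or arms could explain the gap.

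For the next session, I'd compare pronuclear injection with electroporation, if available, starting at about 4 µM Cas9 complex and 10 µM oligo. Use 30 to 40 zygotes each and genotype blastocysts before committing to transfers. Around 10 to 15% correct insertion is enough to proceed. If both stay low, try injecting at the late two-cell stage, or make chimeras from a verified tagged clone if your ES cells are germline competent.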